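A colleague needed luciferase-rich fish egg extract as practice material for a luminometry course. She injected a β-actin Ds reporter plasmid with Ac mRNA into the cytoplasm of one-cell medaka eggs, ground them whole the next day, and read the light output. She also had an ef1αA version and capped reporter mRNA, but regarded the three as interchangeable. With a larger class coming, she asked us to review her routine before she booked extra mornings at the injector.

Before adding sessions, she should switch to the ef1αA Ds plasmid, keep the Ac mRNA, and inject into the yolk. Aiming at the cell serves embryonic expression, whereas her extract collects luciferase from the entire egg. She can expect roughly 3.5-fold more activity, or about threefold per injected egg after the extra deaths. Both changes are needed: her three reagents are nearly interchangeable in cytoplasm, but moving β-actin plasmid or mRNA to yolk brings little or no benefit. Support comes from just one strain, so she should read a new batch alongside a routine one.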